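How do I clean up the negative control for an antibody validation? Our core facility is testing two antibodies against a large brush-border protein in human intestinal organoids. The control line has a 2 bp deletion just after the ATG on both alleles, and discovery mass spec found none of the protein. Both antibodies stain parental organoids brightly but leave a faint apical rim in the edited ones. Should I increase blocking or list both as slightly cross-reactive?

First get an independent line with the whole gene deleted, and stain it beside the two you have. Confirm by qRT-PCR that it lacks the transcript, and check the locus, since intended deletions sometimes rearrange.

Your antibodies may be right. A frameshift beside the ATG can leave up to around a tenth of the usual protein, probably because ribosomes start farther along. Neither a string of intervening out-of-frame ATGs nor an empty peptide list excludes that. Two antibodies marking the expected compartment make it worth taking seriously. The evidence for that rough size is limited to one protein, so yours needs its own measurement.

Image all three lines with identical, unsaturated settings and compute (edited − deleted)/(parental − deleted) from the mean intensities. Take long exposures of the apical surface too. A rim that disappears in the deletion indicates residual protein. If it is equally strong in both across replicates, you can call it background and work on blocking.

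For now, subtract only no-primary background and record the rim as possible residual protein.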